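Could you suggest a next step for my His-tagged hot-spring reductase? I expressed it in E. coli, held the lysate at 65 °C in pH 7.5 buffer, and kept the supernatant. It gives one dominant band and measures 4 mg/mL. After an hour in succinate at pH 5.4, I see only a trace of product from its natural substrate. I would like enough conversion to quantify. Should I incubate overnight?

Weak turnover from a strong stock can arise when heat-enriched enzyme stays soluble at neutral pH but largely precipitates in acid. Longer incubation would not fix that. Purify unheated lysate on cobalt or nickel resin, elute at pH 7.4, and acidify only as you assemble reactions. Evidence for this failure is limited to one enzyme, so test both stocks. Hold each for an hour at your assay pH, concentration and temperature, centrifuge, and run supernatants and pellets on a gel. Proceed with a stock that stays dissolved and converts the natural substrate.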